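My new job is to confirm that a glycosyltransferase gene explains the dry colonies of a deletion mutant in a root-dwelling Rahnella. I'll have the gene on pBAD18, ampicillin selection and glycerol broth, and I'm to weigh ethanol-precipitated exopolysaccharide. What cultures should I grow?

The gene will sit behind a switch, in many copies. I shouldn't equate switched off with missing, since plenty of something feeble can do real work. I'm reminded of enzymes that stay active after losing one tether to their iron-sulfur cluster, probably because rebuilding with surplus iron and sulfur refills the site. Here, background expression could make an uninduced control fully mucoid. Seeing no improvement with arabinose, I'd reject a good gene.

I also know of one Erwinia transferase that rescues through leakage alone and gives mutant yields when induced, though the cause is unknown. For Rahnella that's only a suspicion, so I'll test it.

I'll grow mutant and wild type, each with gene or empty vector, at zero and 0.2% arabinose, without glucose, and harvest at matched growth phases. Repeatable rescue at zero will count as success. If inducing the gene lowers the wild type's yield or slows its growth, I'll treat failed rescue at 0.2% as uninformative.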